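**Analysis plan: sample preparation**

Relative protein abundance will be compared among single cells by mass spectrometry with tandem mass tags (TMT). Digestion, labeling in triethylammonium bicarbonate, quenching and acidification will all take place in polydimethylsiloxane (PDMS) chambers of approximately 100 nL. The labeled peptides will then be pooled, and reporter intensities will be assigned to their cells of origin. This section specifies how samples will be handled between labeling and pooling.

The conventional hydroxylamine quench is unsuitable because subsequent formic acid addition within PDMS causes channel darkening and bubble formation. Bubbles can obstruct recovery of the peptides to be quantified. Substituting Tris prevents both effects without a change of buffer or acid.

Each labeled digest will therefore receive 20 nL of 200 mM Tris. Since the time required for complete quenching is not established, a full hour will be allowed. Samples will then be adjusted to 5% formic acid using a 10% stock, held for 55 minutes at 40 °C, and pooled.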